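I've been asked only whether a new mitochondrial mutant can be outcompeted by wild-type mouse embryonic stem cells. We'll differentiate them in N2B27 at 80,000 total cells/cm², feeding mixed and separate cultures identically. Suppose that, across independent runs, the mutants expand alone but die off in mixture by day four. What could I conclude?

That is heavy demand on an unchecked supply, and shortages can cut a process short. Ammonia-oxidising archaea, for instance, can stop growing early on extra ammonium, probably having spent their pyruvate.

In our system, crowding can weaken elimination, probably because cells exhaust the proline needed to repress the losers' protective stress response. Labs' findings are mixed, so I'd have to check lower densities before trusting a negative result or quoting a maximum effect.

But the supposed result is positive, and the question is yes or no. Proline may well run low, yet that would rescue mutants, so it couldn't account for their disappearance.

I'd compare mutant expansion in mixture with expansion alone, as usual, and report that this mutant can be outcompeted under these conditions. The experiment can run as planned.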